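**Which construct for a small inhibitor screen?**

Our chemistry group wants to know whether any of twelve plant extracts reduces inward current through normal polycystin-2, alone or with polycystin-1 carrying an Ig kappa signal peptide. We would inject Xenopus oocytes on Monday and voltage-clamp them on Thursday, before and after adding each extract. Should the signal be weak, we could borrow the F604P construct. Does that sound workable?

**Best answer**

Move the recording to the following Monday. On Thursday you would be testing extracts against background, because wild-type polycystin-2 is undetectable at days 3–5 even at a dose that works on day 7.

Borrowing F604P changes what you are screening. Your polycystin-1 increases wild-type inward current but decreases the mutant's, probably because of the mutation, though the mutant's lower dose could also matter.

Give each oocyte 90 ng of wild-type mRNA and keep the dishes shaking all week. ND96 with antibiotic at 16–18 °C is a reasonable starting point. Prepare spares, water-injected cells and a group co-injected 1:1 with the dominant-negative pore mutant D643K.

Record in buffered 100 mM NaCl without added calcium. From −50 mV, apply 400 ms steps between −100 and +100 mV in 20 mV increments, reading the end of each step. The current should exceed same-age water controls and be suppressed by D643K, since one that resists suggests leak or endogenous channels. Spend your extracts on day-7 batches that meet both conditions.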